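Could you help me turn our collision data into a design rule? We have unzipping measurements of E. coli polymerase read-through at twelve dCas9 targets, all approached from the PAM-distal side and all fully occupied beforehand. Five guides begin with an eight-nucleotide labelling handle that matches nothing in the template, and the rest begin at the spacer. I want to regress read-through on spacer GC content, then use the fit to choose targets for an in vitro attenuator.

Deal with the handles before fitting. An unpaired 5′ tail raises distal read-through, probably by helping the guide peel off the DNA, and full occupancy does not prevent that. Your fit could blame GC content for the handles' effect.

Remake those five guides without handles, remeasure them, and fit only unextended guides. Evidence on tails is thin, so compare both versions directly instead of assuming a correction. If the attenuator needs a tighter block, test a five-to-seven-nucleotide inverted repeat that pairs with the displaced DNA strand, and model those guides separately.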